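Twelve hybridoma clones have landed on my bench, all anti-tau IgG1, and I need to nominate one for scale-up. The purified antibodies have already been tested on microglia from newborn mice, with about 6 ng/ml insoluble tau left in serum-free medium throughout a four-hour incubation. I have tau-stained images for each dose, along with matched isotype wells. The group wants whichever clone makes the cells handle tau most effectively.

I need to score disappearance, since these cells destroy tau as they collect it. Good Fcγ receptor engagement can leave roughly one-third to two-thirds of control staining. Without it, complexes still arrive but clear badly, giving around twice control. Rewarding brightness could turn my list upside down.

At each dose, I will calculate R as clone over isotype, using background-subtracted tau spot area per viable cell, and favour consistently large values of 1 − R. Those magnitudes have limited support, and dimness has other causes, so my nominee must also show a rebound under Fcγ receptor blockade.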